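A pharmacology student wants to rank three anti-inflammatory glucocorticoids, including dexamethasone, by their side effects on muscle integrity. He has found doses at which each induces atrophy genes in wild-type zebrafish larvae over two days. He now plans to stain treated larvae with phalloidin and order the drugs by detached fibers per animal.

Visible detachment requires both a weakened fiber and enough force to tear it. Resting larvae probably supply too little force, so all three drugs could tie near zero. It follows that he should increase activity before counting. After dosing, he should let larvae swim awake at 39 °C for 1 hour, then anesthetize and fix them, including vehicle and unheated controls. Provided swimming is comparable, the counts rank susceptibility under heat challenge. Transfer to other steroids is uncertain, so he should pilot each, checking that dexamethasone gives mild damage and vehicle almost none.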